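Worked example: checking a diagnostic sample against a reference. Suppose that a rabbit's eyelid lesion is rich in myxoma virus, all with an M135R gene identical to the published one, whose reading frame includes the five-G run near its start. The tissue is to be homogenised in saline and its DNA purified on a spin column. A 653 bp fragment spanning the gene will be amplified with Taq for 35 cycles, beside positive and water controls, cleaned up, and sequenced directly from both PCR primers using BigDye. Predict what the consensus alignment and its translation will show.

The feature worth thinking about is the G run, since one base gained or lost near the start would shift the reading frame and make an intact gene look disrupted. Taq can slip on homopolymers, but this usually becomes troublesome at roughly eight to ten bases or more, and five Gs are normally copied and sequenced cleanly. To change your consensus, the same slipped product would have to rival or outnumber the correct one. Your lesion supplies many starting genomes, so even a first-cycle error would be a tiny share of the product. Slippage during the sequencing reaction should likewise be too slight to alter the calls.

Ordinary Taq substitutions are no greater threat. After 35 cycles, an appreciable fraction of molecules may carry an error somewhere, but those errors are scattered across 653 positions. Direct sequencing reads the whole population, so the correct base dominates at each one. They would matter much more if you sequenced a single clone.

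The first 20 to 40 or so bases after each sequencing primer will be poorly resolved, and the G run could lie near that stretch in the forward read. The fragment is short enough for the reverse read to cover it, though, so trimming the poor ends and checking the traces should settle any ambiguous call.

You should get a consensus that matches the published M135R sequence throughout the reliably read region, with five Gs in the run and no insertions, deletions or substitutions. Translated from the annotated start codon, it will give the full-length reference protein, with no frameshift or premature stop. The positive control should yield the 653 bp band and the water control should remain blank.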